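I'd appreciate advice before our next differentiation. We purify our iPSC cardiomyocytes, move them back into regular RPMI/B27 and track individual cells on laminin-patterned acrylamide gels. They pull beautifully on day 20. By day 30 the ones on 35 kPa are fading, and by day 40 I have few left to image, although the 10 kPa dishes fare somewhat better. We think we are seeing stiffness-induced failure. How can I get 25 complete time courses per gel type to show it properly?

Change the medium before scaling up. Regular RPMI contains glucose, and cells returned to it tend to look impressive at day 20, then weaken and die early, most of all on stiff gels. Some of your failure may come from that.

Purify from day 12 in glucose-free RPMI 1640 plus glutamine, B27 with insulin and 4 mM sodium DL-lactate, and never switch back, even for recovery. Replate near day 17 in that mixture, with 5 µM Y-27632 and 5% KnockOut Serum Replacement for one day. Refresh it every second day until day 40.

Losses will still be heavy, so start with about 75 cells on 10 kPa and let a trial run set a higher number for 35 kPa. Revisit them on days 20, 30 and 40, checking that they follow 1 Hz pacing. Present the fraction remaining beside the geometric mean of their individual fold changes from day 20.

Not every lab sees this benefit, and the evidence is slim, so keep glucose dishes at both stiffnesses throughout. If lactate turns the decline into a plateau, stiffness alone did not explain it.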